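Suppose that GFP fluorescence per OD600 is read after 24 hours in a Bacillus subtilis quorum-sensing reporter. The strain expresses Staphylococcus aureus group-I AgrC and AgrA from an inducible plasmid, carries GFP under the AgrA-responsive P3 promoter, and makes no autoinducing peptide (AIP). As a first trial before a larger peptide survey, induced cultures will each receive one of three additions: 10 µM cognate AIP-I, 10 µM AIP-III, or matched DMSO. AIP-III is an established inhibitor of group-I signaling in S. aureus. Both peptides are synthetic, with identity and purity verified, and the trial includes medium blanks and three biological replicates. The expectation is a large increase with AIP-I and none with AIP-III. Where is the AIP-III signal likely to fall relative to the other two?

The expected pattern requires that the reporter respond to AIP-I, that the additions not distort the readout, and that AgrC occupied by AIP-III produce no appreciable output. The first is reasonable, since receptor, response regulator and promoter are all supplied. Verified synthetic peptides make a mix-up or contamination unlikely, while matched DMSO, blanks and OD normalization cover solvent, medium background and modest growth differences. With no endogenous AIP, there is also no autoinduction to block, so AIP-III could fall below DMSO only by suppressing basal activity.

The third requirement rests on AIP-III being called an inhibitor. Inhibition in S. aureus shows that it competes with AIP-I and signals too poorly to sustain the response in that setting. It does not show that the bound receptor is inactive in every setting. The two peptides have similar thiolactone rings, CDFIM in AIP-I and CDFLL in AIP-III, and a close analog that weakly favors the active receptor would still behave as an inhibitor when displacing a much stronger agonist.

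This reporter is well suited to exposing such activity. AgrC and AgrA come from an induced plasmid, so their abundance may be high and no longer depends on the native positive feedback that an inhibitor interrupts. The receptor also sits in a different membrane, which may alter how easily it switches on. Because these peptides act at nanomolar concentrations, 10 µM should saturate it. Even weak activity across many occupied receptors could then supply enough phosphorylated AgrA to drive P3, with GFP accumulating over 24 hours. Meanwhile, the AIP-I response may reach the promoter's ceiling, narrowing the gap between strong and weak activation.

AIP-III could still prove a neutral antagonist here, since its efficacy in this strain is unmeasured. However, nothing stated establishes that, and the expression system, dose and late endpoint all favor revealing any activation. The three planned arms will show this directly, so the trial can run unchanged, with AIP-III read as a test ligand and DMSO as the only negative control.

My expectation is that AIP-III will fall clearly above DMSO and at or below AIP-I, possibly close to it. That would indicate activation in this reporter and be fully compatible with inhibition in S. aureus.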